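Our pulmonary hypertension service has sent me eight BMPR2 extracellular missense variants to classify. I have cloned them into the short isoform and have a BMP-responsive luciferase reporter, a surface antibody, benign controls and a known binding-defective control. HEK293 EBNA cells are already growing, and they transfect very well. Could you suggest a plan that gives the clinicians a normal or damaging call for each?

Most people would classify everything in HEK293 EBNA, but that line can make a defective variant signal and reach the surface normally, perhaps by folding it unusually well. Your binding control would miss this.

Use pulmonary endothelial cells and confirm in a liver-derived line. In each, calculate transfection-corrected (variant − empty vector)/(wild type − empty vector), with thresholds from your controls. Add a mild folding mutant if available, which must fail. Normal requires passing in both hosts, and damaging requires failing in both.

Evidence of masking is scant, so check with a matched EBNA plate.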